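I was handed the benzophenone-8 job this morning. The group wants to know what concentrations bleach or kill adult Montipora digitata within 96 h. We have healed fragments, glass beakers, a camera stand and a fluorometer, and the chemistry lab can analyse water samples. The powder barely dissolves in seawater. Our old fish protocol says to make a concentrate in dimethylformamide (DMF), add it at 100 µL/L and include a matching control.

My biggest decision is whether to use DMF at all. Below that dose, this coral can already throw out its mesenterial filaments, the threads it digests with. Yet deaths, tissue loss, bleaching and Fv/Fm may reveal nothing even at around fifteen times as much. I could pass my solvent control with stressed animals in it, so I will dose without solvent.

I will stir excess powder in seawater, in glass, for at least 48 h at test temperature. After at least an hour of settling, I will draw off the central 80% with a glass pipette, avoiding particles. That is my highest possible treatment, and the rest will be seawater dilutions. I need a pilot to set the spacing, since bleaching may begin hundreds of times below lethal levels.

Each group gets six fragments in separate beakers. Alongside seawater controls, I will run 38 µg/L nominal copper (80 µg/L CuCl₂), which should bleach them without affecting survival or Fv/Fm.

Fragments move to fresh solutions at 48 h. I will have fresh and aged water analysed and renew more often if losses exceed 20%. If 100 × measured/nominal falls outside 80–120%, I will report mean measured concentrations.

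For bleaching, I will take each fragment's greyscale brightness gain between standardized photographs and scale it across the experiment as 100 × (value − minimum)/(maximum − minimum). The proposed limits for my negative controls are at most 30% on that scale, no deaths, tissue loss in at most one fragment and initial Fv/Fm of at least 0.45. My conclusion will rest on the lower of the bleaching EC50 and the LC50.

If I am forced back to DMF, I will hold it equal throughout at about 6 µL/L or less. That guidance rests on one clone and is no guarantee, so I will score filament ejection and deep polyp retraction under a stereomicroscope in both seawater and solvent controls. More of either with DMF means cutting the solvent and flagging possible confounding.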